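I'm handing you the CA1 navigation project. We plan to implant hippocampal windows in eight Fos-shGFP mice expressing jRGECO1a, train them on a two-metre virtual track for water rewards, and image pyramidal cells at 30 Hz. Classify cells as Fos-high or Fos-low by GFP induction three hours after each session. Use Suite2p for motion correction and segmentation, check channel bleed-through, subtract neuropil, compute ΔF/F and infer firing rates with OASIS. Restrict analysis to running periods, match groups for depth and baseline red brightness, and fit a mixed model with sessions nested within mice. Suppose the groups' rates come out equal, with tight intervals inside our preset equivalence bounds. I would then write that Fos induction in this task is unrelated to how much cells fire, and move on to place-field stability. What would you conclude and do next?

Between the spikes we care about and the numbers we compare sits a calcium indicator, so let's trace what equality would mean. Several ordinary explanations are already covered. Bleed-through is checked, neuropil is subtracted, and matching depth and red brightness limits optical and expression differences. The mixed model respects the grouping by mouse, and tight intervals inside preset bounds answer the worry that we simply lacked power.

Those intervals, however, describe inferred activity. OASIS deconvolves fluorescence without knowing how much signal one spike produces in each cell. In living CA1, jRGECO1a misses many isolated spikes and responds nonlinearly to bursts, whose individual spikes we cannot resolve at 30 Hz. Two cells can therefore give the same output while firing quite different numbers of spikes.

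We could tolerate that if the errors were alike in both groups, but we have particular reason to doubt it. Fos induction depends on calcium entry and is tied to bursting and plasticity, so sorting by GFP may also sort cells by how spikes become fluorescence. Fos-high cells might fire extra spikes within bursts that the indicator compresses, or either group might fire more undetected single spikes. Matching resting brightness does not equalize that conversion, and more sessions would only tighten the interval around any bias.

The running restriction is sensible for comparing cells in the same behavioural state. It does limit the claim, because Fos also integrates activity during rewards and pauses, but careful wording can handle that.

I would make one change, to the conclusion: we write that calcium-inferred activity during running was equivalent between Fos-high and Fos-low cells, leaving the relationship with actual firing unresolved. Settling that would take electrical recordings from identified cells in both groups, which the narrower statement does not require. We can then move on to place-field stability without treating firing rate as an excluded explanation. I am confident that the broader sentence risks a false negative, although we cannot tell whether a real difference is hidden.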